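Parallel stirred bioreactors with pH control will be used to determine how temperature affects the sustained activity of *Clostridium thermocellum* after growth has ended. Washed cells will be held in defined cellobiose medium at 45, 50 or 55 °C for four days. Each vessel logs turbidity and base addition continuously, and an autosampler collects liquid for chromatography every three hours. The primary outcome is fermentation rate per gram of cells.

All test vessels will receive the normal amount of urea. Withholding nitrogen would stop growth, but it would also shut fermentation down after the first day or so, obscuring the temperature effect. The suspected cause is loss of enzyme activation by ammonium, which pH control with sodium hydroxide would not remedy.

Sulfur will be the limiting nutrient. The medium will contain 0.01 g/L cysteine, no sodium sulfate or sulfide, and chlorides in place of bulk sulfates. Carefully deoxygenated vessels will be inoculated to OD600 0.6 to 0.7. Each vessel's time zero will be the start of its turbidity plateau, expected near twice that density. Substantially more growth will prompt a search for sulfur carryover.

For every interval, we will calculate specific rate as (cellobiose consumed − 0.5 × glucose released) ÷ (biomass concentration × duration), using molar sugar concentrations corrected for dilution. Intervals will not be pooled, because both rate decay and glucose release are fastest at 55 °C.

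Complete-medium and cellobiose-free runs will serve as controls. As the formulation has had little independent testing, a pilot will establish whether activity and sugar last four days.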